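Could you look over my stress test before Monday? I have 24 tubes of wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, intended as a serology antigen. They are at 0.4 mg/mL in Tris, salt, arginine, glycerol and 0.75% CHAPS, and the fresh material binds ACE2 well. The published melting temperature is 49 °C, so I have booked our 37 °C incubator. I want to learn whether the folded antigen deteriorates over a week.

Change the booking to 25 °C. Your 49 °C figure applies without detergent, whereas in your buffer this construct melts at roughly 37 °C. You would be ageing a sample that was already about half unfolded.

If you can, spare some protein for a tryptophan fluorescence ramp from 20 to 95 °C, with and without CHAPS. Read the midpoint where the first transition in barycentric mean wavelength is steepest. Then hold your tubes 10–12 °C beneath the CHAPS value, making sure that this falls on the folded baseline. The control is worth having because CHAPS has not been firmly isolated as the cause. Detergents raise some proteins' midpoints and lower others, so don't reuse this 12 °C correction elsewhere.

Freeze reference tubes at −70 °C and compare ACE2 binding at the start and after one, three and seven days. If it drops early, try a cooler hold. Let the melting curve be your guide to folding, because cooling can restore binding and damaged antigen need not show aggregates.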